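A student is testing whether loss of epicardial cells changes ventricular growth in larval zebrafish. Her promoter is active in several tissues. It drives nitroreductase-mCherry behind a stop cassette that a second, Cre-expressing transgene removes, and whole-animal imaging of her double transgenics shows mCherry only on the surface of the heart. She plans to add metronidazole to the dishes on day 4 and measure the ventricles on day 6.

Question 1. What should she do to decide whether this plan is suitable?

She should check where the enzyme is actually expressed, because that determines which cells the drug will ablate. Her images place it only on the heart. The requirement for Cre has restricted an otherwise broad promoter, so the bath is suitable.

Question 2. What finding would have called for a different route?

Nitroreductase in the brain or retina would have done so. Immersion would then injure nervous tissue along with the heart and obscure the cause of any growth defect. She could pilot caudal vein injection, which carries the drug to the heart before it disperses and can deplete cardiac cells without detectable retinal loss. Support for that route comes from one driver line, so she would need to measure both organs herself. Her present fish have no second population to protect.

Question 3. How should she proceed?

She should immerse siblings in metronidazole or matched vehicle as planned, adding drug-treated larvae without nitroreductase to control for toxicity. On day 6, she should verify epicardial loss and compare ventricular size.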